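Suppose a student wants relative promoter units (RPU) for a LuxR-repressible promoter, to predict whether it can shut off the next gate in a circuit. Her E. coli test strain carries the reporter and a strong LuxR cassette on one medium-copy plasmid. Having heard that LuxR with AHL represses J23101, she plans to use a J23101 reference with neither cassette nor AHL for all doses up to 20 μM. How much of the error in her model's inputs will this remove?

**1. Which error disappears?**

All the error from repression of the reference disappears, because that repression needs LuxR and AHL together. With a low-copy red reporter and strong LuxR expression in TOP10 in supplemented M9, an identically treated reference inflates RPU four- to fivefold at 20 μM, and less at ordinary doses. Such inflation would make her off state look too leaky. Its size may differ on her plasmid, but avoiding it requires no pilot.

**2. What could remain?**

The cassette itself can halve a LuxR-repressible promoter's output at medium copy, possibly by competing for resources or lowering plasmid levels, and only her test strain carries it. A fixed denominator also leaves any global effect of induction uncorrected.

**3. What should she feed the model?**

She should compare both promoters, uninduced, with and without the cassette. Adding it to the reference is the first thing to try, and cancels its effect provided both outputs fall proportionally. She then averages S = (dF/dt)/OD over exponential growth, using background-subtracted fluorescence F and optical density OD. The model gets S(test at each dose)/S(solvent-only reference).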